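When validating a genetic label for hippocampal neurons that express neuronal nitric oxide synthase (nNOS), it is natural to fix in 4% paraformaldehyde (PFA), immunostain, and read poor overlap as leaky targeting. But fixation can make a specific label look leaky. In nNOS-Cre × Dlx5/6-Flpe mice, a Cre- and Flp-dependent eYFP virus injected into CA1 stratum oriens labels long-range inhibitory neurons. Only about a third of their somata stain for nNOS after about 48 hours of immersion in 4% PFA. After less than 24 hours in 1% PFA, about three quarters do.

Much of the missing overlap is a detection failure caused by the heavier fixation. Concentration itself may suppress the signal, but that isn't proven, and the longer time could be responsible instead. Lowering both works either way.

1. Drop-fix the brain in 1% PFA for less than 24 hours. Expect roughly twice the overlap you would get after two days in 4%. Rabbit anti-nNOS (Cayman 160870, 1:1000) on 50 µm sections works with this fixation.
2. Inspect processes as well as somata. Even after light fixation, expect about a quarter of labeled somata to stay negative. Some of these cells stain in their dendrites, so somatic counts miss them.
3. Confirm that the signal lies within the labeled cell, and don't rely on CA1 pyramidal cells as negative controls. Their somata and dendrites also stain after 1% PFA, although this is less certain.
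4. Inject animals lacking Cre or Flpe to test for recombinase-independent leak. They should show no reporter.

The gain holds for these long-range hippocampal inhibitory neurons in drop-fixed mouse brain with this antibody. Its size isn't established for other antibodies, species, regions or nNOS populations, including neurogliaform cells, but brief 1% PFA is the place to start there too. Don't assume that a short 4% fix or 4% perfusion loses as much signal, or that either avoids the loss. Standard 4% fixation remains reasonable for other antigens that already stain well with it.

The specificity of the extra staining isn't established, so check background with a no-primary control and, ideally, nNOS-knockout tissue.

If nNOS overlap is low after long 4% fixation, repeat the staining on tissue fixed in 1% PFA for less than 24 hours before concluding that you labeled the wrong cells.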